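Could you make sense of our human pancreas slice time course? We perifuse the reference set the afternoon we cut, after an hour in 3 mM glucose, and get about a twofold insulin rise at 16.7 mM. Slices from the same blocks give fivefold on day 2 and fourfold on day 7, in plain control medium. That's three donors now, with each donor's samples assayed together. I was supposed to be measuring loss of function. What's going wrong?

Most likely your reference slices haven't recovered from cutting. Slicing temporarily blunts the glucose response, and a few hours of preincubation and washout don't seem to restore it, so day 0 understates the donor's function and flatters later time points. Take your reference after about 24 hours in well-oxygenated culture, ideally on a gas-permeable dish. The drop from fivefold to fourfold may be your real loss of function, though three donors is too few to be confident.

Your existing traces are the quickest check. Plot basal and stimulated secretion separately, as a percentage of insulin content if available.

1. A high or falling day 0 baseline with a preserved rise above it indicates leakage from damaged cells. After the day's rest, change the buffer several times and perifuse at 3 mM until the baseline is flat.
2. A normal baseline with a weak peak suggests temporary suppression from cutting, cold and handling, or degradation by acinar proteases. Allow the full recovery and include 0.1 mg/mL soybean trypsin inhibitor at every time point.
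3. If both fall in culture, with basal falling faster, the improving ratio may be hiding declining output. Report absolute secretion alongside it.

The best rest time isn't settled, so for the next donor, compare consecutive slices rested for one, 24 and 48 hours, with identical preincubation before each run. Use the earliest point at which baseline and response have settled, probably 24 hours, as your reference. For the existing donors, compare day 7 with day 2 within each donor and report day 0 separately, since it can't reliably be corrected.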